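It is easy to mistake a longer zebrafish cardiac action potential under JNJ303 for proof that the drug's usual target, a potassium channel, is at work. The drug hardly inhibits the fish channel, however. The delay probably arises at another, unknown site, and the channel's importance is overstated.

The opposite mistake occurs when gadolinium is used to measure sodium leaking into neurons in low calcium and magnesium. It seems to suppress an outward current along with the inward leak, making the leak appear smaller. Both inferences fail because the blocker reaches beyond the process being measured.

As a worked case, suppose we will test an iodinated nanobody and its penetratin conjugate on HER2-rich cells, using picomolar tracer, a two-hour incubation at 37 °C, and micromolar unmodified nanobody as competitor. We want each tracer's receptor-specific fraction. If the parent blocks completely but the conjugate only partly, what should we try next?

The competitor is our drug, and its clean performance against the parent no more guarantees selectivity than JNJ303's record in mammals. Penetratin introduces a second source of counts, receptor-independent binding. Unmodified nanobody can reduce the conjugate's binding on nominally receptor-negative cells, perhaps by disrupting contacts made by the nanobody portion, although evidence is sparse. That would inflate specificity, as in the heart example, so the blockable fraction cannot be offered as a minimum.

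The next experiment needs four conditions: parental and HER2-knockout cells, each with and without competitor, matched for cell amount and incubation. Calculate total minus blocked for each line, subtract the knockout result from the parental one, and divide by total parental binding. Similar blocked values would support this still unvalidated correction. If the parental value stays higher, titrate competitor on both lines and treat the fraction as approximate.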